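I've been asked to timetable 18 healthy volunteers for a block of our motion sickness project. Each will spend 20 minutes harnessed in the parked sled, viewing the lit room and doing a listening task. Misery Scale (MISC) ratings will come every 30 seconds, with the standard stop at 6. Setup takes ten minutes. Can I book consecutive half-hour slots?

A tight schedule resting on a symptom cutoff makes me pause, because scores still to go aren't minutes still in hand. During sustained provocative motion, mild nausea at 6 can become vomiting almost at once. Around a quarter of repeat riders retch or vomit within 30 seconds, so I would have to stop earlier or budget for cleaning.

Although that escalation is unexplained, it needs something to provoke sickness. This sled is parked, and the eyes and inner ears agree that nothing is moving. There is no stimulus to drive anyone up to 6, let alone past it. I'll keep the standard rule and book 18 consecutive half-hour slots, without cleaning gaps.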